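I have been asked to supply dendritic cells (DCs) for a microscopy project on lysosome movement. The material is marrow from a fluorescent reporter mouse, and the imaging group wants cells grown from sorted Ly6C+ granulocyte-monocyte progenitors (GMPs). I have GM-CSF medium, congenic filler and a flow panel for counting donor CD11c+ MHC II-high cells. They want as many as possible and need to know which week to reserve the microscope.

The cells I will count emerge through intermediate stages, and Ly6C+ GMPs are slow despite being committed. Our familiar one-week harvest fits monocyte-dendritic cell progenitors. Mine should peak after two weeks, mostly as CD32b-positive DCs, so two extra days will not help much.

I will plan three weeks, changing half the medium every three to four days, and provisionally reserve days 16–21. Since that timing comes from one laboratory, I will first count wells on days 7, 14, 17 and 21 and choose the day with the most donor DCs.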